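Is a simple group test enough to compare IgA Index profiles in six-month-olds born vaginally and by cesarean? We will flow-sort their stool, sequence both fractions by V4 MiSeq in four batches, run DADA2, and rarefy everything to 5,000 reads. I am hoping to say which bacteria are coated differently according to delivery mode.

That test could attribute to delivery mode a pattern associated with batch or unequal reads between fractions. Overall index profiles track the original imbalance even after rarefying, whether or not depth causes this.

Calculate log2(IgA+ reads / IgA− reads) from each baby's raw totals, and test it alongside batch by PERMANOVA on Euclidean profile distances. Call the comparison confounded if the delivery groups barely overlap in that ratio. Include both terms in your per-taxon models. Because the adjustment is workable but unproven for accuracy, also report the results with the ratio omitted.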